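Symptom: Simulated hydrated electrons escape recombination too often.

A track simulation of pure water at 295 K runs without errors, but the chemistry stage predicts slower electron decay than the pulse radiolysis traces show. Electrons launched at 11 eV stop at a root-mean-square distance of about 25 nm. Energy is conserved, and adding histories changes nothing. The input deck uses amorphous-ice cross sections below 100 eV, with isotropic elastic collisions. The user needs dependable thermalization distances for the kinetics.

Likely cause: Ice elastic data deflect electrons too weakly for liquid water, which lengthens their excursions most below 20 eV. Expect about 7–8 nm at this launch energy. Scaling the table to hit that value leaves other energies wrong.

Remedy: Install liquid-microjet-derived elastic mean free paths together with their own differential cross sections. Set σ_el = 1/(nλ_el), using 33.4 molecules per nm³. Draw polar angles from the normalized distribution (dσ/dΩ)sin θ, with uniform azimuths, and make sure σ_el(1 − ⟨cos θ⟩) equals the liquid momentum-transfer value. If angular tables are unavailable, scatter isotropically using that momentum-transfer cross section. The ice vibrational data can stay.

Verification: This remedy has a mixed record across groups, so test it locally. Require agreement with both radiolysis at 8–14 eV and photoinjection below 2.5 eV, plus approximate agreement with continuous-slowing-down ranges beyond a few hundred eV.

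If the symptom persists: For a remaining excess at 5–15 eV, try ending tracks locally through transient anion capture. Show results with that channel on and off.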